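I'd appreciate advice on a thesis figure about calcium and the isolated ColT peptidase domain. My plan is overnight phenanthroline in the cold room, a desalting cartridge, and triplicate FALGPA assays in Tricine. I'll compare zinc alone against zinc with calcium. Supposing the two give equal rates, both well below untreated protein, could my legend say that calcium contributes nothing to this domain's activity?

Each rate in such a figure combines activity that survived stripping with activity regained on reloading. When reloading achieves nothing, all the bars match, whatever the enzyme requires. That happens to this domain after phenanthroline. After EDTA, zinc alone does little but zinc with calcium gives a clear rise, so your legend could be wrong.

Build the figure around EDTA, and retain phenanthroline beside it as your own check, since labs don't all agree on the outcome.

Use 10 mM of each overnight at 4 °C, plus a chelator-free control, all with matching solvent. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2. Incubate each preparation at 0.1 mg/ml for half an hour at 4 °C with 10 µM ZnCl₂, 10 mM CaCl₂, both or neither. You need that last tube to measure the surviving activity. Assay at 25 °C with the metals unchanged, and normalize to the control given both.

Write your statement about calcium from a preparation that actually recovers. If recovery takes both ions, say that calcium contributes.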